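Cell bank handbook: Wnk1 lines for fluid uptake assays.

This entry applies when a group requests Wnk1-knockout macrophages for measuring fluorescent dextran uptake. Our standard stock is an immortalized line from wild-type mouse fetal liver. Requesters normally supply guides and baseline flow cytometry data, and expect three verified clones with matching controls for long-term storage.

1. Ask whether the work requires inflammasome activity, because this determines the starting cells. WNK1 loss promotes NLRP3 activation, so cloning a competent stock is likely to return only wild types and heterozygotes.
2. For uptake alone, substitute a stock lacking NLRP3, ASC or caspase-1. This matters most, since it blocks the pyroptosis thought to eliminate nulls. Verify that LPS plus nigericin produces no IL-1β release.
3. Introduce Cas9-GFP and exon 1 guides, sort, and raise 30 to 40 clones. Roughly 20% should be null, which covers the request.
4. Validate by sequencing and immunoblot, since an edit may leave protein behind. Bank controls from the same parent so that backgrounds match.
5. If the inflammasome is required, supply floxed Wnk1 CreERT2 cells. Users should expand them, apply titrated 4-hydroxytamoxifen for 48 hours and assay immediately, leaving little time for selection.
6. Log every genotype. The supporting evidence is slight and may not extend to fetal liver lines, so our own yields should guide future screens.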